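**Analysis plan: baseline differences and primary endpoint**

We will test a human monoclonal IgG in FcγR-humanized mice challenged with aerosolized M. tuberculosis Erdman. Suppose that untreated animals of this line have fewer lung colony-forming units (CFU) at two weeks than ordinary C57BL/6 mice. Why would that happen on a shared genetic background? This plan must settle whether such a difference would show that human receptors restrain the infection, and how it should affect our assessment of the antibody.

**Interpretation.** The difference is expected. After an Erdman aerosol of about 80 or 300 CFU, humanized lungs contain fewer bacteria than wild-type lungs at two weeks. The shortfall is gone at four weeks and remains absent at six.

Its cause is unsettled. Human receptor signaling might briefly change the early granulomatous response, but differences between colonies, such as their microbiota, could also account for it. Counts alone cannot separate these explanations, so we will not report the gap as proof of receptor-mediated control.

The design consequence is the same under either explanation. Controls with a small burden can narrow the measurable reduction, so we will not inherit the two-week endpoint from wild-type work. We choose about day 21 because antibody protection can be detected in this line then. That choice does not require the two strains to have equal burdens by that day, which is unproven.

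**Procedure.**

1. Humanized mice will be randomly allocated to the test antibody or a matched irrelevant IgG.
2. Each will receive two intraperitoneal doses of 50 μg, the first one day ahead of challenge and the second ten days after it.
3. Both arms will share an aerosol delivering about 18 CFU, and conclusions will be limited to that inoculum.
4. Lungs will be collected at about day 21 and counted under coded labels.
5. The effect will be the control mean log10 CFU minus the treated mean, with a 95% confidence interval. A value of 1 corresponds to a tenfold reduction.
6. Wild-type counts will not enter this estimate, since they could mix a host difference with the treatment effect.
7. Spleen counts will be described separately with their detection limit, because some may be undetectable.

**Decision.** We will leave the mechanism open and judge the antibody on day 21 lung burden within the humanized line.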